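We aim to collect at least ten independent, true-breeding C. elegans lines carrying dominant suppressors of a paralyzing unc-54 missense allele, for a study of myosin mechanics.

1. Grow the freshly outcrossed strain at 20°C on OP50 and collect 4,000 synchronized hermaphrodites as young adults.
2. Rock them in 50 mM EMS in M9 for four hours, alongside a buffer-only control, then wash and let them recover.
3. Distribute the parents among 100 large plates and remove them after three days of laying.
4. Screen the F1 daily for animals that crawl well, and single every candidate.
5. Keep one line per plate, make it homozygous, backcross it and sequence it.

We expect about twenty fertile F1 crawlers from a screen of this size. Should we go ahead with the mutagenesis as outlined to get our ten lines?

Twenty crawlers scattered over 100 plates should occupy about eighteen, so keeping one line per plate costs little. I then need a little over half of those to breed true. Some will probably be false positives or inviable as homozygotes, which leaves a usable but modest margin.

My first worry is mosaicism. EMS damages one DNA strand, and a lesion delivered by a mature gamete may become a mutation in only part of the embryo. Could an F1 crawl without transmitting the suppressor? It could, and the chance depends on when the lesion becomes a mutation. A damaged base may be copied correctly several times before it mispairs. By the fourth embryonic division, the germline has parted from the lineages that make body wall muscle, so even a short delay can put a suppressor in muscle alone. Picking crawlers would select those animals along with the ones I want. Young adults are especially likely to produce them, because their gametes have finished replicating their DNA. My modest margin could easily disappear.

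I would rather have those uncertain rounds of copying take place inside the parent. Around L2, the germline is small and has most of its divisions ahead, whereas by late L4 many of its cells are already meiotic. A mutation fixed during that expansion would reach every cell of the F1 that inherits it. Several siblings might share it, but one line per plate preserves independence.

I would change the plan to treat synchronized L2 larvae, and confirm transmission in each candidate's F2 before counting it toward the ten.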